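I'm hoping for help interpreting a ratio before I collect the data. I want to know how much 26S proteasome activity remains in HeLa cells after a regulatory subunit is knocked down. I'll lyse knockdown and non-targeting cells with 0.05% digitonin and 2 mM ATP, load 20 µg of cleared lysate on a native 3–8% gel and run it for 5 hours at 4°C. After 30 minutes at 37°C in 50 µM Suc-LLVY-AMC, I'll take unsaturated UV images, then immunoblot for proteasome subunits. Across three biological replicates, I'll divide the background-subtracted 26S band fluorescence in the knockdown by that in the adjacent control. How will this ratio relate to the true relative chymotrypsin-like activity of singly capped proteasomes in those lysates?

Let's walk the particles from lysate to image and see what could treat the two lanes differently. Digitonin at 0.05% is mild and leaves proteasomes intact. Clearing removes insoluble material, but our question concerns the cleared lysate anyway. ATP fuels the ATPases and also helps hold the cap on the core.

That makes the five-hour run our first concern, because ATP can migrate away and current warms the gel. Cap loss could drain the singly capped band or feed it from doubly capped particles. To bias the ratio, though, the conversion must be substantial and unequal between samples. With cooling and the usual ATP and magnesium in the gel and running buffer, it should be small. Trailing between bands on the blot would flag unusually fragile knockdown particles.

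Next, the polyacrylamide slows substrate entry, so a strong band could deplete its local supply. If we roughly estimate tens of nanomolar enzyme in the band, consuming around a micromolar of substrate per minute, diffusion over several minutes should replenish most of it. We might compress the difference modestly, but shouldn't erase it. The substrate's DMSO and the 37°C incubation affect both lanes alike, and we have no SDS to open latent cores artificially. Other peptidases that cleave LLVY mostly migrate elsewhere.

Finally, released AMC diffuses, sticks a little to surfaces and can bleach under UV. These losses are approximately proportional, so they largely cancel between adjacent lanes imaged promptly. Blotting comes afterwards and cannot alter that signal.

We should therefore expect the ratio to approximate the true relative chymotrypsin-like activity of singly capped proteasomes per microgram of lysate, perhaps slightly biased towards one. We should measure that band separately from the doubly capped one, using the blot to identify it, and a control dilution series will confirm the linear range. The ratio reflects both particle abundance and activity per particle.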